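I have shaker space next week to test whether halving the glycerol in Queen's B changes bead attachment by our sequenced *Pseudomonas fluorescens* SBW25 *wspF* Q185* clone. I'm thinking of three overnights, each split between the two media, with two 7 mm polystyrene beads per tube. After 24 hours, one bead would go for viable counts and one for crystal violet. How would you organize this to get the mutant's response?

The usual approach credits every colony and all the stain to the mutant, but this clone can yield around a third smooth colonies after a shaken overnight and a day on beads. The figure is only a bench observation, made without knowing initial purity, but you need to separate the types. A changing smooth share could otherwise pass for a change in mutant attachment.

1. Grow your three overnights in 2 mL Queen's B with two beads at 28°C and 150 rpm.
2. Sonicate for 10 seconds at 30% amplitude, then dilute and plate a sample of each.
3. Transfer 1:100 into each test medium with two fresh beads, and shake for 24 hours as before.
4. Vortex one bead for 2 minutes in phosphate-buffered saline and spread dilutions on half-strength T-soy agar.
5. Score wrinkly and smooth colonies on inoculum and harvest plates.

Present crystal violet as whole-population biomass, since colony proportions cannot apportion stained cells and matrix. Tabulate wrinkly and total colony-forming units at both stages, and judge the glycerol effect from wrinkly counts per bead, paired by overnight.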